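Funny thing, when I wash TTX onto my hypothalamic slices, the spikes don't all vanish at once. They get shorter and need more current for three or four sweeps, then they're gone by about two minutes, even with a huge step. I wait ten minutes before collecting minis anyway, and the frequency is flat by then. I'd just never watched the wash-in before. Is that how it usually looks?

Yes, that's a normal TTX wash-in. The concentration at the cell rises gradually as the bath exchanges and the toxin diffuses into the slice. Neurons have more sodium channels than they need to fire, so partial block gives you a higher threshold and a slower, shorter spike before it fails altogether. Two minutes is typical for 0.5 to 1 µM at around 2 mL/min, with deeper cells and slower perfusion taking longer.

Your ten-minute wait is sensible, since it gives axons deeper in the slice time to be blocked too. With no spikes on a large step and a stable event frequency, you have good evidence that you're collecting minis, and I wouldn't change anything.

It's worth noting that two-minute figure for your rig. If block ever takes much longer, check the flow rate first, then try a fresh aliquot.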